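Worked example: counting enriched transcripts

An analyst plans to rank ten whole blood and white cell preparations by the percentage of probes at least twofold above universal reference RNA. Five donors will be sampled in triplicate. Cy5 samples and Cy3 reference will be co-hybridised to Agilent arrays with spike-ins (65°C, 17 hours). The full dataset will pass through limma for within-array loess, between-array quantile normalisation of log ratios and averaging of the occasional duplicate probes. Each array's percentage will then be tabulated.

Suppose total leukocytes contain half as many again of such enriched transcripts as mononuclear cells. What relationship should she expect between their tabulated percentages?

The detail that matters is the quantile normalisation of log ratios across the full dataset. This procedure ranks the values on each array, averages across arrays at each rank, and substitutes that average for the original values. Every array ends up with the same set of numbers, differing only in which probe carries which number.

Could that erase the difference she wants to measure? Her statistic is the percentage of log2 ratios at or above 1, which depends solely on that set of numbers. Suppose, for illustration, that 12% of probes pass in total leukocytes and 8% in mononuclear cells before this step. Afterwards, both will have whatever percentage passes in the shared distribution, perhaps about 10%. The leukocytes' upper tail is pulled in and the mononuclear cells' tail is stretched out.

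Nothing else in the plan restores the difference. Averaging duplicate probes can move a few values across the threshold, and ties or missing values can add small discrepancies. Five donors in triplicate simply provide more arrays with the same imposed distribution, making the agreement look impressively precise. The spike-ins are transformed along with everything else.

She should therefore expect virtually identical percentages, with a ratio near 1 despite the true ratio of 1.5. The same applies to all ten preparations, so any ranking would reflect processing residue.

To compare these percentages, she should omit the quantile normalisation of log ratios. If between-array adjustment is needed, limma's Aquantile method aligns average intensities while leaving the ratios unchanged. She should also use the spike-ins to check that loess is not removing a real overall shift, then average the triplicate percentages and compare preparations within donors.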